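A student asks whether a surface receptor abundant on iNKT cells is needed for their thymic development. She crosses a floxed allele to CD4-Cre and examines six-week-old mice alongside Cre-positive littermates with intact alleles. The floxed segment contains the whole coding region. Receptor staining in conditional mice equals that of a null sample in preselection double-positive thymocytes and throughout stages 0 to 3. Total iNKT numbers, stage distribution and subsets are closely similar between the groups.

Question 1. When can a normal conditional phenotype conceal a real requirement, and does that apply here?

Answer. It can do so when cells still hold the protein at the step that needs it. PLZF-Cre, for example, may excise gradually as iNKT cells mature, miss some altogether and leave receptor on those that have deleted. That explanation does not apply to these mice. The receptor is undetectable before positive selection and at every later stage, and removing the whole coding region leaves no truncated product for the antibody to miss. She can read the comparison at face value.

Question 2. How should she complete the analysis?

Answer. She should follow the usual procedure. First, she gates live single cells that bind loaded CD1d tetramer and express TCRβ, using unloaded tetramer to check the gate. Second, she identifies stage 0 as CD24-high and divides the CD24-low cells into stage 1 (CD44-low, NK1.1-negative), stage 2 (CD44-high, NK1.1-negative) and stage 3 (CD44-high, NK1.1-positive). Third, she assigns NKT1, NKT2 and NKT17 subsets using T-bet, PLZF and RORγt. Fourth, she multiplies each population's fraction of live thymocytes by the total live count. Finally, treating each mouse as one replicate, she reports the ratio of conditional to control numbers with a confidence interval.

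Question 3. What may she conclude?

Answer. Provided the intervals are narrow enough to exclude a biologically meaningful change, she may conclude that developing iNKT cells do not need their own copy of this receptor to reach normal thymic numbers, stages and subsets under these conditions. She has no reason to breed an earlier driver before saying so, because the cells passed through the entire period of interest without the protein. The conclusion covers development at steady state. Whether the receptor affects cytokine production after activation is a separate question that cell counts do not address.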